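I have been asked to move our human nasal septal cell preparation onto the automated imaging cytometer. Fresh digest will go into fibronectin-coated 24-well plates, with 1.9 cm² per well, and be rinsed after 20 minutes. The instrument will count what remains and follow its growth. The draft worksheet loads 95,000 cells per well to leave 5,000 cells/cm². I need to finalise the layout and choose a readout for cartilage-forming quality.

My target is 9,500 cells per well, so the worksheet assumes 10% retention. That is an articular figure. Septal cells can stick at about 55%, which would leave me some 52,000 per well, over five times too dense.

I should load 9,500 / 0.55, or about 17,300. Retention of 35–70% would then leave roughly 6,000–12,000. The evidence is narrow, other groups get varying results, and small wells rinse differently, so I will calibrate on our first few donors. I can compare image counts with input minus collected cells, remembering that losses bias the subtraction upwards.

If half the cells stay, I can hardly assume they are rare progenitors. I need wells for the removed cells and for untouched digest, matched for density and passage. Confluence curves and CD90 fluorescence would be convenient readouts, but all three groups will probably converge on both.

I will judge quality by matrix in alginate instead, without expecting the adherent group to beat untouched digest. Collagens I and II and three-lineage tests go in for every group, since neither collagen patterns nor the removed cells' multipotency are resolved.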